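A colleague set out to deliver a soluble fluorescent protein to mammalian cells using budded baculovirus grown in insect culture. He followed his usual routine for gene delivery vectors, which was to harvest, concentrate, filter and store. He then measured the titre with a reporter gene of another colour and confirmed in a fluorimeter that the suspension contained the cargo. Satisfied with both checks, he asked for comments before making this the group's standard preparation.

Move the filtration to before the concentration step, and handle the virus aseptically from then on. His routine suits vectors that carry only DNA. With free protein inside the envelope, filtering the concentrate can sacrifice a large part of the delivery at almost no cost in titre. Neither of his checks would notice, since the genome still reaches cells and leaked protein remains fluorescent. Shear is a plausible but unconfirmed cause, and wider pores or gentler pressure should not be trusted as a cure.

The revised procedure starts with a 10-minute clarification at 4,000 × g. The dilute supernatant then receives the only filtration, through 0.45 µm PVDF, which gives good delivery even if it is not entirely harmless. A 90-minute run at 80,000 × g in sterile tubes follows. The pellet from around 35 mL is gently dispersed in 1 mL of ice-cold sterile PBS at pH 7.4 and aliquoted as it is. Any concentrate already waiting should likewise go unfiltered, whether or not it had the early filtration. Both routes need a contamination culture, with positive batches remade. He can hold aliquots for two weeks at 4 °C, or at −80 °C in 5% glycerol provided he retests them once thawed.

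Quality control should separate protein from DNA, with an insect-specific promoter driving the cargo and a mammalian one driving the reporter. He should centrifuge serial dilutions onto HEK293T cells (600 × g, 30 minutes) and run flow cytometry for cargo at 4–8 hours and reporter at 24 hours. One tenth of the cell count, divided by the millilitres of stock yielding 10% reporter-positive cells, gives transducing units per mL. Co-migration with virions through a 20–60% sucrose gradient confirms packaging.

Finally, every proposed extra step should be tried on half a stock, with the other half as control, at matching transducing units per cell below saturation. Reduced cargo signal alongside steady reporter expression counts against it. This includes any compulsory filtration, whose cost cannot be predicted from present evidence.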